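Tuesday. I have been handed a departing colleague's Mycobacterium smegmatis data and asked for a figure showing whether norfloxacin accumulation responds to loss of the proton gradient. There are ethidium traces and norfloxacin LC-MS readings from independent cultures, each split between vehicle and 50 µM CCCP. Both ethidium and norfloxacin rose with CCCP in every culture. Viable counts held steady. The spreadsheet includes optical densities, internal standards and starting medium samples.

Does this need more than the ordinary comparison? I would worry if the dye had risen while the drug stayed flat. A dose validated on ethidium can miss another compound's efflux, so that pattern would not justify turning to ATP-driven exporters. I would then need transporter knockdowns in live and fixed cells, followed by active and inactive complementation.

Here, though, norfloxacin itself rose. I have no negative result to explain, and I am not relying on the dye to speak for the drug. The standard analysis answers the question.

I will normalize the pellet and medium signals to the internal standard, then divide each pellet value by the product of its starting medium value and optical density. Next I will take the CCCP-to-vehicle ratio within each culture and plot those ratios with their geometric mean and confidence interval. Ethidium goes in a control panel.

My legend will say that CCCP increases norfloxacin accumulation, consistent with efflux that depends on the proton gradient. It will not name a transporter, which nobody has asked me to do.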